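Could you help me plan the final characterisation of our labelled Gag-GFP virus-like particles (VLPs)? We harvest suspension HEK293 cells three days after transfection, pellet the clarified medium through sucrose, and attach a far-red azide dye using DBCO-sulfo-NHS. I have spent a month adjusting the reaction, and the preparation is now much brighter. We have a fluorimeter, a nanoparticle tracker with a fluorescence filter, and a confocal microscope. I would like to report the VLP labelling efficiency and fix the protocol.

First find out whether extracellular vesicles (EVs) account for that brightness. They co-purify through sucrose and, although they come from the same cells, can react far more strongly. An average of many hundreds of dyes per particle can coexist with only about one VLP in twenty being detectably labelled, even after optimisation. Differences in membrane proteins are the likely cause, but that is unproven.

1. Count green VLPs by fluorescence tracking and all particles by scattering. Calculate the EV fraction as f = 1 − VLPs/total.

2. Convert fluorescence to mean dyes per particle, M, using dye standards and subtracting a reaction without DBCO. Each EV would need M/f dyes to explain everything.

3. Make the decisive comparison by labelling EVs from mock-transfected cells and measuring their dyes per particle, E. Use the same reaction conditions and the EV concentration present in your mixture. Match your three-day culture history too, since EVs from untransfected cells grown to plateau can take up roughly double the dye.

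4. Calculate dyes per VLP as (M − fE)/(1 − f), propagating errors across replicates. If E matches M/f within error, VLP labelling is indistinguishable from zero. This assumes that mock EVs behave like those made alongside VLPs, so check by microscopy.

5. Image both channels and score green-only, dye-only and double-positive particles. Peaks more than about 200 nm apart are separate objects. Your efficiency is double positives divided by all green particles.

6. Compare the dye-only share of imaged particles with f. Agreement suggests that almost every EV is labelled, though only indirectly, because unlabelled EVs are invisible.

Report the brightness of each population as well. VLPs that look negative by confocal imaging may still carry tens of dyes, which single-molecule imaging could reveal.

If both tests point to EVs, consider making them your carrier. If you need VLPs, try another route, such as genetic display, before fixing the protocol.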